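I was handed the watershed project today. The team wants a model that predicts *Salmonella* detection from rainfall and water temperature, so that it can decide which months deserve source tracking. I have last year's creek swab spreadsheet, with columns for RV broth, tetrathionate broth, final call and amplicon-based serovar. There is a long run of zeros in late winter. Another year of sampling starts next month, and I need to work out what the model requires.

Everything rests on those zeros, and they mean only that two broths yielded nothing. The pre-enrichments could still have held culturable *Salmonella*. If broth recovery slumped in winter, my temperature coefficient would partly describe culture failure, and we might drop months that matter.

I'll ask the BSL-2 lab to keep both broths and also streak every pre-enrichment onto XLT-4 on transfer day. Those plates need 37°C, readings at 24 and 48 hours, and PCR confirmation of up to three purified suspects. I'll code 1 for confirmation by any route and 0 only when all are negative. Samples positive only in pre-enrichment often fail amplicon serotyping, so they will stay 1, with serovar missing.

I can't repair last year's calls, and pooling them with the fuller results could manufacture an increase. Nor is the evidence broad enough to borrow a correction factor. I'll track monthly broth-missed positives over total positives, then fit the new year twice, using broth-only and all-route outcomes. Until I see whether the winter gap survives, I won't recommend skipping any month.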